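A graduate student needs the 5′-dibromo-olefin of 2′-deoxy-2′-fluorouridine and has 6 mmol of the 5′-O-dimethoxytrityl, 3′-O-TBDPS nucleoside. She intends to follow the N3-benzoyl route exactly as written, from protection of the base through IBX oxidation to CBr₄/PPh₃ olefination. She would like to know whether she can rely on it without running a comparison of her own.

**1. Can she go straight ahead?**

Yes. The route works for both 2′-deoxy-2′-fluorouridine and 2′-O-methyluridine. She should expect about 50–55% over oxidation and olefination and about 35% over all four steps, or roughly 2 mmol. The shorter route with an unprotected base gives extremely low yields and a highly polar compound that neither heat nor time converts, probably through a side reaction of the uracil.

**2. What exactly must she copy?**

She should copy all four steps, protecting N3 before she frees the 5′-hydroxyl.

First, she stirs the nucleoside with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours at room temperature. Second, she detritylates for one hour in 3% trichloroacetic acid in dichloromethane with triethylsilane (3.1 equivalents). Third, she oxidizes with IBX (2.5–2.6 equivalents) in acetonitrile for two hours at 85 °C behind a shield, then cools, filters and dries the crude aldehyde by co-evaporation with anhydrous acetonitrile. Fourth, she premixes CBr₄ (2 equivalents) and PPh₃ (4 equivalents) in dry dichloromethane for 30 minutes at 0 °C, adds the aldehyde dropwise at that temperature, and stirs for two hours at room temperature.

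**3. When would she need a check of her own?**

She would need one to claim that the benzoyl itself makes the difference. That is likely but unproven, since the oxidant, 3′ protection or other conditions may also differ from an unprotected procedure. She would also need one before committing a different modified uridine.

The check is to oxidize and olefinate about 0.1 mmol each of the N3-H and N3-benzoyl alcohols side by side with the same reagents, examining crude NMR or LC-MS after each step. If only the benzoyl compound works, protection is the remedy. If both work, it can be skipped. If both fail, suspect the oxidation, moisture, reagents or substrate.

Her present aim is simply to make this olefin, so she should run the route unchanged.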